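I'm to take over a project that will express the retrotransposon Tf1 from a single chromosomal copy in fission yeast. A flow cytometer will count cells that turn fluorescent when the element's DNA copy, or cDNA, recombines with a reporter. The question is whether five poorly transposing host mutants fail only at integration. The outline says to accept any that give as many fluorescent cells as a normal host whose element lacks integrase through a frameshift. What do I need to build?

I need another control. When Tf1 is expressed from a plasmid in fission yeast, the frameshift leaves about half of normal recombination, while stable integrase with a dead active site leaves about two-thirds. That gap isn't established for a chromosomal copy. If it carries over, a host with an earlier defect could match the frameshift and be wrongly accepted.

So I'll build intact, frameshift and active-site elements at the same locus, with the same reporter, and keep at least three independent isolates of each. Both mutant elements must transpose at background level, and the active-site version must make normal amounts of integrase. I'll induce them together for four days in liquid and count fluorescent recombinants per viable cell.

Each of the five hosts also needs an immunoblot for integrase and the structural protein Gag, since a passing score doesn't establish normal expression. I'll set aside any with either protein down twofold or more, and measure cDNA in low scorers.

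If the controls match, I'll keep the frameshift. If the active-site version is reproducibly higher, I'll judge the hosts against it, with a cutoff drawn from my replicate scatter.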